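Dear student,

Organisms raised artificially often cannot bear what their normally raised relatives shrug off. Heartworm larvae grown in dishes wriggle convincingly for weeks, yet can be paralysed by a small fraction of the drug needed for larvae taken from an animal. They are probably frail from poor development. Looking healthy, then, says little about how much an organism can take.

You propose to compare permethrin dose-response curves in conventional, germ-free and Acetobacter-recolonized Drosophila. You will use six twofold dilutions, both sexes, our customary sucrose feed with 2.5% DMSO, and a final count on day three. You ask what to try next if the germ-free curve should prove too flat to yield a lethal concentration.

Your germ-free flies, like those larvae, will look normal after an abnormal upbringing. The difference is that the larvae are sensitive to the drug being varied, so shifting the dose range finds their response. Your flies also meet something that stays constant in every vial. DMSO at 2.5% can kill germ-free adults on its own, although conventional adults tolerate it, and we cannot yet say why. Deaths at the lowest doses would flatten the curve and suggest that bacteria protect against permethrin. Further dilutions wouldn't help, and a solvent-free control would only supply the diagnosis.

I would therefore change the solvent level now, before the first run. Prepare 400× stocks and add 250 µL per 100 mL, giving 0.25% in all groups, conventional flies included. Pilot this for three days, keeping the sexes apart. Give each microbial condition its own vehicle and solvent-free vials, because flies given Acetobacter can survive worse than germ-free ones even at 0.25%. Fit the curves only once each pair of controls agrees.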